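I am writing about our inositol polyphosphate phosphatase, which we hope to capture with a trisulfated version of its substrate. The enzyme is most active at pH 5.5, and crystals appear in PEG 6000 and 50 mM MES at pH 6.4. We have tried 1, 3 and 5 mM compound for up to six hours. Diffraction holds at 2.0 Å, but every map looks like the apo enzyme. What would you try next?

Measure the compound's IC50 as a function of pH, from 6.4 down to about 3 if activity remains measurable, at one substrate concentration. Do not stop at 5.5, because the best pH for turnover need not be the best for inhibitor binding. Sulfate esters remain ionized where phosphates can accept protons, so nearby carboxylates may have to be protonated before the mimic fits comfortably. A gap of 2.5 units can cost something like a hundredfold in potency, and extra hours cannot repair that.

Continue growing crystals as you do now, but soak them at the most inhibitory pH they can stand. Mix that solution from scratch with your precipitant, roughly 0.6 M of a suitable buffer and almost as much compound as will dissolve. Dilute buffer could let carryover or the ligand pull the pH away. Try 10–25 minutes, then cryoprotect without changing the pH, buffer or ligand level.

Experience with this strategy is limited. If your inhibition profile turns out flat, investigate competing ions or crystal packing instead.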